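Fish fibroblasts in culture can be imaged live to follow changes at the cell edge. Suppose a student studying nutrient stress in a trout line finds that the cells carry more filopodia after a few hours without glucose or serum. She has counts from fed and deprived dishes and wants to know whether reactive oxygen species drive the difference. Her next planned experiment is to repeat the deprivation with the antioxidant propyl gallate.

Propyl gallate can mislead here. At 20 µM it increases starvation-induced filopodia in human U2OS cells, probably by mimicking superoxide dismutase and supplying more of the signal, extracellular H₂O₂. Whether trout cells behave similarly needs testing.

Starve cells with and without catalase, which destroys external H₂O₂, starting at 60 µg/mL. Give fed cells H₂O₂ titrated to a nontoxic dose, and confirm that catalase blocks its effect. Suppression by catalase together with induction by peroxide supports H₂O₂ mediation. If propyl gallate raises counts, check whether catalase cancels the rise, which strengthens that conclusion.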